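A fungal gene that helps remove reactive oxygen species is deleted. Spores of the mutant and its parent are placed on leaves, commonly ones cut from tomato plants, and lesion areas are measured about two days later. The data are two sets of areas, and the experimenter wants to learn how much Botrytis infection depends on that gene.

A lesion reflects both the fungus and the tissue it meets, so a lost defence shows only where that tissue makes it necessary. Write the mean lesion, minus droplet area, as

L(strain, host) = B(host) × F(strain, host),

where B is the parent's mean. Dividing by B leaves F, which still depends on the host. On detached tomato, F can approach one for mutants clearly impaired elsewhere, and more replicates only sharpen that local answer.

Therefore inoculate attached bean, Nicotiana benthamiana and Arabidopsis alongside tomato, using ungerminated conidia. Fit strain + host + strain × host, accounting for run and plant. If the interaction is supported, report F by host.

Next, if host oxidants cause the defect, weakening the burst should raise F. Using normal and RBOHD activation-impaired Arabidopsis, calculate

R = F(impaired) / F(normal).

Any proportional benefit shared with the parent cancels. A confidence interval above one supports preferential rescue, provided the mutant grows normally without stress.

Why tomato conceals defects is untested. Compare attached and detached leaves before blaming the species.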